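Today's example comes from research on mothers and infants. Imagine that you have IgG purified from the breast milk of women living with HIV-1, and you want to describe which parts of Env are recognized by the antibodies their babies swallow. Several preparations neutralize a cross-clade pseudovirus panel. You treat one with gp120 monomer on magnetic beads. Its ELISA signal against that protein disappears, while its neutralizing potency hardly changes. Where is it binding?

Many of you will say the apex, the interface or gp41. Keep those, but keep the N332 glycan supersite too. The famous N332 monoclonals bind monomers, yet perhaps half of broad plasmas that depend on this site are barely depleted by them. Your blank ELISA tells you only that binders to one preparation have gone.

Here is how to work it through. First, make the adsorption sound, with three or four rounds on each of several gp120s from sensitive strains. Express potency as ID50 from matched starting volumes, divide control by treated, and count anything above two. Weak depletion argues only against the CD4-binding site, and only tentatively.

Second, and this is the step to remember, test N332 directly however the adsorption turns out. Use single glycan knockouts and also doubles, because these antibodies can switch to a sugar next door. You want to see titers fall in at least four virus backgrounds, preferably from different subtypes. If they do, believe the knockouts over the beads.

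Third, test apex positions 160, 166, 169 and 171 at the same time, adding interface mutants if activity is still unexplained. Reduced neutralization of virus made with kifunensine suggests glycans are involved, but cannot tell you where.

Fourth, demand functional evidence for the remaining sites. A membrane-proximal gp41 peptide must compete away neutralization of HIV-1 itself. For the CD4-binding site, look for the same with a resurfaced core.

Finally, weigh everything, using the median loss and the proportion of viruses affected to name the dominant site. Sometimes the honest answer is mixed or unknown. Mutations can also reshape Env, so proof takes isolated antibodies.

Be cautious with my figure of half. Some laboratories see little of this behavior, and milk may differ from plasma. Find your own figure by comparing beads with knockouts, mother by mother.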